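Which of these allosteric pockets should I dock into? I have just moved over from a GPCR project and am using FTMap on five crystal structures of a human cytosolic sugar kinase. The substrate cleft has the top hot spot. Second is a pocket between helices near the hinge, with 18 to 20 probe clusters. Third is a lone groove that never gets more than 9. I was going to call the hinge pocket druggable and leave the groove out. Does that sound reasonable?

Go with the hinge pocket, using the ordinary requirement of 16 clusters in the main hot spot. That requirement becomes misleading for intrahelical and intracellular allosteric sites in GPCRs, which can bind potent ligands at much lower counts. For those, you would take the top three from FTMap or FTSite and consider adjacent hot spots together. Your kinase is cytosolic, so the soluble-protein benchmark applies. The hinge clears it in every structure, whereas the groove never comes close, despite placing third. Confirm any docking hits experimentally.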